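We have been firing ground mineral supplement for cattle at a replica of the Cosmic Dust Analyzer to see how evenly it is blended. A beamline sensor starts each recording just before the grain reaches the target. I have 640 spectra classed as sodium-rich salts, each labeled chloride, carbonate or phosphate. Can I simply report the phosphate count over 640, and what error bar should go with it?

Your beamline sensor starts recording before any ions form, so every spectrum covers Na⁺ and your calculation is right. Trouble arises on this instrument when arriving Na⁺ itself starts the recording. That line is then missing, and phosphate grains can drop out of the salt class while chlorides and carbonates remain recognizable by their clusters. One would then compare only impact-triggered spectra. Your setup loses nothing that way, so use all 640. For k phosphate grains, report p = k/640 with standard error √[p(1−p)/640], or an exact binomial interval if k is small.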